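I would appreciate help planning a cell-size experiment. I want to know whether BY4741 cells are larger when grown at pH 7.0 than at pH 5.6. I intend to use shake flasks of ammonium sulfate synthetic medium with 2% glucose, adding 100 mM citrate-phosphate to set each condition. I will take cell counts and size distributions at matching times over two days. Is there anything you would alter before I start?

Each size distribution is a snapshot of a population at some point on its growth curve, so anything that shifts the curve can shift the sizes. Your buffer will do that. At pH 7, citrate-phosphate causes a long lag even at about 35 mM, and you would be comparing delayed cells with growing ones. Leaving it out fails too, because ammonium cultures acidify to around pH 3.5.

Instead, cut the buffer to one-tenth strength and split the nitrogen between two sources.

Make both media with ammonium sulfate and urea at 2.5 g/L apiece, glucose at 20 g/L, your supplements, and 1.7 g/L of nitrogen base omitting amino acids and ammonium sulfate. Buffer one with 11.6 mM Na₂HPO₄ and 4.2 mM citric acid for pH 5.6. Buffer the other with 16.5 mM and 1.8 mM for pH 7.0. Finish the adjustment with either stock, and filter rather than autoclave, as urea is heat-sensitive.

Both cultures should grow normally, dropping by a tenth or two from 5.6 and at most about half a unit from 7.0. Run your comparison in these media, noting the pH whenever you harvest.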